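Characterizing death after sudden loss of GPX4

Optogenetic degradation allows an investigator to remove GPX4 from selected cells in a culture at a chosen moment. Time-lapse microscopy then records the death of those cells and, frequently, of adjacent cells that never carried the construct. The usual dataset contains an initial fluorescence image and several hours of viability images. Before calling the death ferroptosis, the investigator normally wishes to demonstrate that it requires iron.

The outcome of this test depends chiefly on whether the chelator can enter the cell. Deferoxamine often suppresses slow, drug-induced ferroptosis, but it crosses membranes poorly and acts mainly in the medium. After rapid GPX4 degradation, it can protect adjacent cells while the triggered cells die about as readily as controls. Extending pretreatment by hours does not overcome this. The likely reason is that the initial death draws on intracellular iron, whereas propagation also needs iron at the cell surface.

The appropriate reagent is a permeable chelator such as 2,2′-bipyridyl. Prepare a 100 mM stock in DMSO (15.6 mg/mL) and use it at 100 µM, against a 0.1% DMSO control. First establish how long unilluminated cells tolerate it, reducing the dose or recording time if necessary. Apply it before illumination and maintain it throughout. An interval of 30–60 minutes is reasonable, although no optimum has been established.

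Classify cells as expressing or nonexpressing from the initial image, since the fluorescent tag is lost along with GPX4. For each class, plot percent death against time and compare the areas under the curves between treatments. Combining the classes would make blocked propagation resemble partial rescue. Protection of expressing cells by bipyridyl supports an iron requirement even where deferoxamine has no effect.

Three further controls secure the interpretation. Bipyridyl is not specific for iron, so ferroptosis should be corroborated with 3–5 µM ferrostatin-1, given before light because later addition may save only neighbors. GPX4 degradation should be verified in the presence of the chelator. Phototoxicity should be measured with a construct lacking the degron.

The contrast between these chelators has a narrow evidence base and is not seen consistently across laboratories. Verify it in each new system with a separate 100 µM deferoxamine condition, which also tests whether propagation needs extracellular iron.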